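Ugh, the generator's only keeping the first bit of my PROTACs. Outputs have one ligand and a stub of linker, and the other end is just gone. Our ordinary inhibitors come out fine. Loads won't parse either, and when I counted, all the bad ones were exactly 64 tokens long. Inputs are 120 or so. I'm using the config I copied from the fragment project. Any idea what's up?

Almost certainly the fragment config has a 64-token length limit. Ordinary inhibitors fit within it, but a PROTAC gets chopped mid-linker, often leaving unclosed rings or brackets that won't parse.

Search the config and generation script for 64, looking for names like max_length, max_new_tokens or max_seq_len. Raise the output limit to about 256, provided the checkpoint supports it. In decoder-only models, max_length often includes the prompt, so use max_new_tokens where available. Check the tokenizer's input limit too, since the model may only be seeing the first half of each molecule, and rebuild any cached tokenized data.

To tell these apart, take one PROTAC and decode the tokens that actually reach the model. If the far end is missing, you have input truncation to fix as well. Then generate about 100 outputs from a few PROTACs. They should be roughly as long as the inputs and finish with an end token, without piling up at one length. If they still stop at 64, print the settings at runtime, because the checkpoint's saved generation config or a hard-coded default may be taking precedence. Reduce the batch size if memory gets tight.

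If raising the limit gives an indexing or shape error, the model probably has a fixed positional limit. If it runs but the longer outputs are nonsense, it probably saw few molecules this large in training. Use a checkpoint that supports longer sequences and, if needed, fine-tune on PROTACs, for example from PROTAC-DB. Any fine-tuning you did with the copied config may need repeating on untruncated data.

The easiest fallback is to generate just the linker or one ligand with marked attachment points, then reassemble in RDKit, or use a linker tool such as Link-INVENT. That is often better anyway if both binders should stay fixed. Either way, run a substructure check for both ends, because a truncated string can still be a valid molecule.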